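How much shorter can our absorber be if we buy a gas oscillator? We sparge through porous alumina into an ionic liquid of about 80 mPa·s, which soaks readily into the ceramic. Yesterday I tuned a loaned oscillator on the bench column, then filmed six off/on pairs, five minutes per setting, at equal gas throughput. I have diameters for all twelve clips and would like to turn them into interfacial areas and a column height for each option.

Best answer: Remeasure your "off" case before sizing anything. In viscous, wetting liquids, oscillation can leave subsequent steady bubbles roughly 25–45% smaller, probably by pulling liquid into the pores. Because you tuned first, every off clip is suspect, and you would underestimate the height saved. The effect lasts half an hour or possibly until drying; evidence on recovery is thin.

Clean and dry the cell and alumina, refill, and film all the steady clips once size settles. Only then start oscillating and film at matched outlet flow. Calculate your areas from those two sets.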